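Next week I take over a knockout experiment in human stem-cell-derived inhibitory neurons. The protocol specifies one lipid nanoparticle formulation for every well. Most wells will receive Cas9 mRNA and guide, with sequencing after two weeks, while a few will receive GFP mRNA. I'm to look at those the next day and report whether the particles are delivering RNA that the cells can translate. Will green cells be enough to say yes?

Let me be clear about what my report will claim. It will say that this formulation gets mRNA into these neurons and that they make protein from it. Fluorescence above the background of untreated cells shows that directly.

GFP would be a risky guide if I were using it to choose among formulations for Cas9 delivery. In human neurons of this kind, the brighter candidate can turn out to be the weaker editor, so dropping dim ones can lose the best. But our protocol has a single formulation. I have no order to get wrong and no candidate to discard, and the amount of editing will come from the sequencing already planned.

I therefore see no reason to add formulations or extra editing wells. I'll image the GFP wells beside untreated cells at the same exposure and look over their general health. If they are clearly green, I'll report that the delivery control has passed and continue to the scheduled harvest.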